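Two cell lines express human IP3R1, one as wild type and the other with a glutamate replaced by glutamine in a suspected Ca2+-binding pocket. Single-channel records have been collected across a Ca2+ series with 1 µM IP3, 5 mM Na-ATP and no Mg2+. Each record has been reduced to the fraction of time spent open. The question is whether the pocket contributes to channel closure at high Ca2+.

Each open fraction reflects Ca2+, IP3 and free ATP together. Approximate ATP's fractional effect as [ATP]/([ATP] + 150 µM). This gives 0.97 at 5 mM and 0.4 at 100 µM, so these records describe only saturation. There, a mutant with impaired inhibition can close normally, and altering IP3 leaves ATP saturated.

It follows that the main comparison belongs at 100 µM ATP, with 5 mM secondary. Lower ATP shifts the curve rightward, so include 30, 100 and 300 µM free Ca2+. Masking is established for one site only; comparing both ATP levels tests this pocket.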